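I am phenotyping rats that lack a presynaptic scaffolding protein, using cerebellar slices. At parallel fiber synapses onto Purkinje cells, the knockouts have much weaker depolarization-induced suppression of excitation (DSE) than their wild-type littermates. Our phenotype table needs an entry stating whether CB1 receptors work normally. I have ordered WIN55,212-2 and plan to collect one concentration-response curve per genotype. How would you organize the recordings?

A WIN curve is the customary test, but it can look entirely normal, EC50 included, when CB1 is too impaired to support DSE. The likely explanation is that a high-efficacy agonist needs only a small share of the receptors. Build your comparison around 2-AG and THC.

1. Collect 2-AG curves in both genotypes, which takes synthesis out of the question. Begin with 0.1–10 µM and extend the range until both plateau. These amounts come from culture work, and lipophilic drugs often need higher concentrations and longer application in slices.
2. Collect THC curves, starting at 0.01–1 µM. This partial agonist needs most of the receptors and so shows losses early. Evoke currents at 0.1 Hz, because faster stimulation reduces its inhibition.
3. Run WIN at that rate for comparison.
4. Express inhibition as 100 × (1 − drug amplitude/baseline amplitude). Compare EC50 and maximum from logistic fits, or use two-way ANOVA over shared concentrations if responses are too small to fit.
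5. If 2-AG is weaker in knockouts, retest a submaximal concentration after blocking breakdown with 1 µM JZL184. Longer-lasting DSE shows that the blocker is active, and a remaining deficit argues against faster degradation.
6. Probe adenosine A1 receptors with the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM to look for a broader Gi/o defect.

Enter "reduced CB1 function" if 2-AG and THC are weaker, however normal WIN looks. These recordings cannot distinguish fewer receptors from altered coupling. If all three are normal, turn to endocannabinoid supply. Give inhibitory synapses their own test, since they can carry more CB1 and may be spared.

Support for this approach is thin and varies between labs, so check that THC gives clear inhibition in your wild-type slices and that any genotype difference repeats across litters.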